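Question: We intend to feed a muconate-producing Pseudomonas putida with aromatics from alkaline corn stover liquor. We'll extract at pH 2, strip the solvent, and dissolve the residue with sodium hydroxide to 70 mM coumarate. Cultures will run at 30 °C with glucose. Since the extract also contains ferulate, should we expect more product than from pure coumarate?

Best answer: An extraction broad enough to bring extra substrates can bring useless acids too. All of them need neutralizing, so the salt delivered per mole of substrate rises, and inhibition can outweigh the extra food.

Poplar extracts made this way can need about four ammonium ions per p-hydroxybenzoate, probably for that reason, and Novosphingobium converts them poorly. Your counterion is sodium, and I suspect it could leave you below the pure control, wrongly blaming the strain. Your organism's limit has to be measured, though.

Record moles of base per mole of usable aromatic, and run pure coumarate with sodium salt added to match. If sodium is responsible, that culture should suffer too. If the ratio is well above 1, try the poplar remedy of extracting with ethyl acetate near pH 5.5 and back-extracting into plain water. Coumarate and ferulate may partition differently, so assay both phases, and choose conditions that combine acceptable recovery with a ratio near 1.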